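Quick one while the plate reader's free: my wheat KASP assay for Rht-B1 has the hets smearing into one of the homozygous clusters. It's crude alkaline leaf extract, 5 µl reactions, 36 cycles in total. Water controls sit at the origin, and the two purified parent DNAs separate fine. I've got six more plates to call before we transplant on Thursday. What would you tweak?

I'd dilute the extract first. With purified parents separating and clean water controls, the likeliest problem is inhibitors, residual alkali or uneven DNA input from the crude preps.

Run one small test today with eight to twelve samples, including some ambiguous ones, at your current strength and at 1:5, 1:10 and 1:20 in water. Include both parents, water and a 1:1 mix of the parent DNAs as an artificial het. Then work through these in order:

1. If dilution tightens the clusters, use the best one for all six plates. Check that the extracts were neutralised to about pH 8, spin down the debris and pipette from the top.
2. If the points are weak or trail towards the origin, add three cycles of 94 °C for 20 seconds and 57 °C for 60 seconds, then reread. Crude extracts often need more than 36 cycles, and you can try this on your existing plate now. Repeat up to three or four times, stopping if the water controls move or the clusters converge. Always read below 40 °C.
3. If the bad wells are mainly around the edges, suspect evaporation. Seal firmly and spin down, and use 10 µl reactions if these are 96-well plates.
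4. If even the purified artificial het sits close to a homozygote, one allele is amplifying better than the other. Check that you're using the ten-cycle touchdown from 61 to 55 °C, make fresh primer mix, and try roughly halving the stronger allele's primer.

Put the same controls on every plate, normalise to ROX, and call each plate separately, because cluster positions shift between runs.

If it's still messy by Wednesday, accept the clear calls and do a quick CTAB or column prep on the rest, including the near edge of the affected homozygous cluster, where hets could be hiding. Transplant any unresolved plants with labels and cull them once the reruns are in.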